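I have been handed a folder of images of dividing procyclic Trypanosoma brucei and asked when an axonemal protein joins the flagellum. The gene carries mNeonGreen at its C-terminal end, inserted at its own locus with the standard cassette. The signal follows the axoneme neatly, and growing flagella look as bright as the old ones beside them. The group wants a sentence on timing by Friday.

So far I can speak only for the fusion. C-terminal tagging can erase a late protein's preference for the old flagellum while leaving it correctly localised, perhaps by replacing the regulatory 3′ untranslated region (UTR) or disturbing interactions. Nobody knows how often. I need an N-terminal mNeonGreen line that keeps the native 3′ UTR. In both lines, I will divide new by old background-subtracted intensity per micrometre. Ratios near one in both would support entry during assembly. If only the N-terminal line favours the old flagellum, I will suspect late addition and check wild-type cells with an antibody.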